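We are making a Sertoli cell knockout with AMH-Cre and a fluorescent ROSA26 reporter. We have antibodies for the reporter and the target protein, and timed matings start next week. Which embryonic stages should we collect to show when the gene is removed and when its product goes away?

Most people would sample around the cited E14–15, with E12.5 as the negative. However, that date only means "deleted by then." Essentially all Sertoli cells can be labeled by E12.5, with protein disappearing roughly a day afterward.

Collect E11.5, sexed by PCR, plus E12.5, E13.5 and E14.5. In each embryo, score reporter-positive Sertoli cells and protein loss separately, and report each change as an interval between stages. If the youngest stage is already labeled, onset remains unbracketed. Evidence is limited and differs among labs, so confirm that your own baseline is negative.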